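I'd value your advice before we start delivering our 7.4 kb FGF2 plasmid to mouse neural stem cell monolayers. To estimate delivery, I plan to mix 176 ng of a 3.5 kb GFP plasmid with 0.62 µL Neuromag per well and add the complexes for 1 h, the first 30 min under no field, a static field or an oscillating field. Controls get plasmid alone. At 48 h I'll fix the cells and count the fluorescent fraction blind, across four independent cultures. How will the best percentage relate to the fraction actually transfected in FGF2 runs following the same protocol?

Reporter optimisation relies on a compact, strongly expressed plasmid that is easy to deliver and detect. Transferring its percentage to another construct assumes a similar number of copies per cell and a similar chance of each reaching the nucleus. The FGF2 plasmid, at 2.1 times the length, is unlikely to meet either condition.

At 176 ng, each well receives roughly 46 billion copies of the reporter but only 22 billion of the FGF2 plasmid. The ratio of DNA mass to Neuromag is unchanged, so complex formation and magnetic sedimentation may be similar, but each complex carries about half as many genes. This would matter little if delivery were saturating. Neural stem cells are fairly hard to transfect, however, and a one-hour exposure is unlikely to approach saturation. In a simple independent-delivery model, halving the copies turns 30% positive cells into about 16%. Larger plasmids also tend to move through the cytoplasm and enter nuclei less efficiently, which adds to the loss.

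Detection could widen the apparent gap. Free GFP is bright and accumulates, whereas FGF2 or a tagged version may be less abundant, so weak expressers could be missed. This depends on the promoters and staining, and is probably secondary to delivery. Neither the plasmid-only controls nor the field comparison reveals these differences, because all use the small reporter.

The best GFP percentage will therefore probably overstate the FGF2-transfected fraction substantially. A rough expectation is half the reporter value or somewhat less, although that is not a usable correction factor. The ranking of field conditions is more likely to carry over. The reporter can be used to choose the field, after which the 7.4 kb construct should be measured directly at 48 h, through a tag or transgene-specific RNA staining, since endogenous and added FGF2 complicate antibody detection. Simply doubling the DNA would change the complex ratio or require more particles, with possible toxicity.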